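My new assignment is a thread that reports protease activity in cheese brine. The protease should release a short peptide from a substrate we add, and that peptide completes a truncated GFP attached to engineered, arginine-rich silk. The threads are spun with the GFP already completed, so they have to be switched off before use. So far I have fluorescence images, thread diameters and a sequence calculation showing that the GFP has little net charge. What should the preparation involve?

The net charge tells me little, so I will begin by comparing local surface charges. Removing the peptide exposes a pocket edged with negative residues, and my silk is positive. A low-salt acid soak would probably switch the threads off, but on neutralization the pocket could bind the silk and stay blocked. I would then mistake a dead sensor for absent protease.

What matters most is having plenty of salt while the GFP is stripped and while it refolds. For Ultrabithorax fibers that means 1.0–1.25 M NaCl. At 0.5 M rebinding fails, and at 1.5 M background hides it. Detergent cannot substitute for salt.

To keep residual glow down, I will request threads 10–20 µm across, with one part fusion to nine parts plain silk. My base buffer will be 50 mM Tris with 50 mM NaH2PO4, and each soak will last 10 minutes. The first is at pH 2.0 and adds 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol. The second is at pH 8.75 and intentionally has just 0.3 M NaCl. The third is at pH 7.5 and adds 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. The fourth matches the third, except for 20 mM imidazole. I will test the response overnight at 25°C, using 120 µM synthetic peptide in 100 mM sodium phosphate and 0.5 M NaCl at pH 8.0.

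These amounts come from a single scaffold, and the blocking is unproven, so silk needs its own salt series from 0.5 to 1.5 M in quarter-molar steps. I will divide green intensity by diameter, express it relative to untreated threads, and choose the highest ratio of peptide to blank. Ultrabithorax's blue dityrosine reference may not carry over. If everything stays dark I will raise the salt, and if everything glows I will cut salt, thickness or sensor content. Sensitivity and reuse need separate checks.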